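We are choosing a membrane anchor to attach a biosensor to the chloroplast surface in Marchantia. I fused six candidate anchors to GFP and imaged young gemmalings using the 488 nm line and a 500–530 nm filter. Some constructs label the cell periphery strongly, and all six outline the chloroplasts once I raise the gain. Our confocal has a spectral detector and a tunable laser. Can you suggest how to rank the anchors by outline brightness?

Find out how much of each outline is GFP before ranking anything. Chloroplasts can produce green outlines themselves, despite chlorophyll's red emission peak, so raw brightness could reward an anchor that never reaches them.

1. Image untransformed gemmalings at the same raised gain, power and display range. This artifact is only sparsely documented, and you need to see its size in Marchantia.
2. Record reference spectra from their chloroplasts and from a strongly GFP-labeled cell periphery.
3. Collect spectral images of every candidate under matching conditions and unmix them with those references. This step matters most, because only outlines with a GFP component above the untransformed background qualify.
4. Tune the wavelengths for the best ratio of GFP to background, starting at 482 nm excitation and 525–542 nm detection. Discount outlines that vanish while peripheral GFP stays bright.
5. Check the surviving candidates against envelope and cytosolic markers, then rank them by unmixed GFP intensity.

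An anchor that fails may still deliver trace amounts, but these images would give you no reason to choose it.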